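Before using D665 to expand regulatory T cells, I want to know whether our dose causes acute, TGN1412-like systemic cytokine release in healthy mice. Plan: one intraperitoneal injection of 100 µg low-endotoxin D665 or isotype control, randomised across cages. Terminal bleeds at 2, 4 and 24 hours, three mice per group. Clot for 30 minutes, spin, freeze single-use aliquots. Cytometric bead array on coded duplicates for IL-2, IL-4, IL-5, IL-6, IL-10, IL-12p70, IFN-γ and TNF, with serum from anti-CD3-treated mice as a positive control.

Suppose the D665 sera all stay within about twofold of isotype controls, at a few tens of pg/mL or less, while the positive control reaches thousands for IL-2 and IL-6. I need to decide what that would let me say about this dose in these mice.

The 2- and 4-hour bleeds carry most of the weight, because antibody-triggered T-cell cytokine release is fast. TNF peaks at roughly 1–2 hours, with IL-2, IL-6 and IFN-γ high over the next several hours. Could a burst slip past this schedule? I might miss the exact TNF peak, but a storm could not end before 2 hours and leave IL-6 and everything else at baseline. A surge confined to the 4–24-hour gap is also implausible, since intraperitoneal antibody is reaching the circulation within the first hours, and I would expect either an early rise or a residual tail. Changes days later fall outside the acute question.

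The positive control shows that the assay detects a real response in serum. Three mice per group cannot resolve subtle shifts, but are enough to reveal rises of roughly a hundredfold.

I could say that a single 100 µg intraperitoneal dose of D665 causes no acute, TGN1412-like systemic cytokine release in these healthy mice, and proceed with that dose for regulatory T-cell expansion.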